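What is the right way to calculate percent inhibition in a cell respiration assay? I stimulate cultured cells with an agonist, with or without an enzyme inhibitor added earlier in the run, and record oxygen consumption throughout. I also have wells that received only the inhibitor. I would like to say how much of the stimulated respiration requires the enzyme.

These traces are built in three stages: cells respire at an untreated rate B, settle at D after the inhibitor, and peak at P after the agonist. An inhibitor can raise D without changing P, as thapsigargin can in adipocytes. The step P − D then shrinks even though stimulated respiration is intact.

Measure from the untreated rate instead, using group means:

Sensitive fraction = 1 − (P − B)inhibitor / (P − B)vehicle.

Multiply by 100 for a percentage. Don't subtract your inhibitor-only wells, because that assumes the two effects add and brings back the false inhibition.

Plot the traces and look at D − B, since the shift must be measured in each system. If it is zero, either baseline works. If only P − D falls, you have not shown dependence. If P − B falls too and toxicity is excluded, dependence is plausible.

Finally, confirm by knocking down the enzyme, and check with FCCP that an unchanged peak isn't simply the cells' maximum rate.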